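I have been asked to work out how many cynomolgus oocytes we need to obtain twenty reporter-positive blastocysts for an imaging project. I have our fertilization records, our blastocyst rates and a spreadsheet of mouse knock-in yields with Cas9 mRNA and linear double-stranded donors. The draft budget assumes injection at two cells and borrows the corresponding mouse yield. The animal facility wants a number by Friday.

That borrowed yield would leave us short. The mouse 2-cell advantage does not carry over to cynomolgus embryos, where zygotes do best, two cells much worse and four cells worst, despite being nearer genome activation. I will budget for injection at two pronuclei, adding transient CasRx knockdown of POLQ to curb competing repair. Since the evidence is thin, I need a pilot to measure y, our positive blastocysts per injected zygote. Then I will request 20/(f × y) oocytes, where f is the fraction becoming injectable zygotes. Friday's number will be provisional.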